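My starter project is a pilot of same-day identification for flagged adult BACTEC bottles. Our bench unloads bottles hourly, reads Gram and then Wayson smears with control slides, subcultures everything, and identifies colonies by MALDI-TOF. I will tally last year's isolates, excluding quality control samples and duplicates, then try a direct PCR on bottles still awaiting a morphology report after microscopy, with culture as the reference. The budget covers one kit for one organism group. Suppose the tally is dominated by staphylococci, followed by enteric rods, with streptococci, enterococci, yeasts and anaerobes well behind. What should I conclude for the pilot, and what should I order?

The tally points towards a staphylococcal kit, but it describes all positive bottles, and I would be testing only those left without a morphology after two stains. A bottle usually flags at around 10⁷–10⁹ bacteria per ml, while a smear needs roughly 10⁵. Staphylococci and enteric rods should therefore be obvious, with a hundredfold margin or more, and would almost never reach my PCR.

Could they slip through anyway? Control slides make a failed stain unlikely, and Wayson should reveal most faint rods lost against the Gram background. Hourly unloading leaves little time for pneumococci to autolyse, and it does not remove bottles before they have grown enough to flag. A simple reporting backlog would leave common organisms waiting, but my bottles have already been read.

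What remains is probably mostly false flags from high white cell counts or overfilling, plus a few organisms that stain poorly or are very slender, such as mycobacteria, mycoplasmas or Campylobacter. I cannot rank those from the overall tally. Some would also fail on routine subculture, so they could be missing from last year's list, and a correct PCR result could look false against my reference.

Numbers may settle the matter. If we have 2,000 flags a year and 1–2% show nothing, both guesses, I get 20–40 eligible bottles. A three-month pilot would see five to ten, possibly none containing the organism I had bought a kit for.

I will order nothing yet, and will restrict last year's tally to bottles with no morphology after both stains, including those with no growth and any later reference laboratory identifications. If one group recurs often enough to evaluate and our subculture recovers it, that group gets the kit. If none does, I will report that these bottles cannot support a single-group PCR pilot.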